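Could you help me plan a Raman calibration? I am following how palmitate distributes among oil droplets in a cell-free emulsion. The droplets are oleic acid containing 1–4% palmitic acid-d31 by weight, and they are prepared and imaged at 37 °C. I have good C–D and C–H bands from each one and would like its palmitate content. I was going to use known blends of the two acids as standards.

Use those blends. They fall short when the target is an ordered droplet in a palmitate-loaded cell, whose band resembles DPPC-d62. Your droplets contain a little palmitic acid dissolved in warm oleic acid, so samples and standards are the same liquid.

Prepare blends covering 0–5% and measure them at 37 °C with your imaging settings. Confirm that several positions in each agree. Subtract baselines, plot the C–D/C–H area ratio against composition, and read each droplet from that curve. Focus inside the droplets to limit the water signal, and verify the calibration with a separately weighed blend.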